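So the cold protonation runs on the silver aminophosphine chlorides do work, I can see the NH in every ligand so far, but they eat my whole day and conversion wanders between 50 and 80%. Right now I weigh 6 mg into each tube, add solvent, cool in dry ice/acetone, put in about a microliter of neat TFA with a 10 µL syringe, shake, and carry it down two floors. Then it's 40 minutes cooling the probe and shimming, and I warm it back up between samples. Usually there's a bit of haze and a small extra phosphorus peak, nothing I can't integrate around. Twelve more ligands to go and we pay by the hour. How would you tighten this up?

I would dose the acid from a stock solution and run the samples in batches with the probe kept cold. A microliter of TFA is about 13 µmol, or roughly one equivalent, so a few tenths lost in the needle could explain your scatter.

Make fresh 0.50 M TFA by diluting 38 µL to 1.00 mL with your dry deuterated solvent. Calculate the dose for each complex: 6 mg at a molecular weight of 500 needs 24 µL per equivalent. Add it down the cold tube wall with a 50 µL gastight syringe, mix immediately, and carry the tubes in the bath inside a secondary container.

Before running all twelve, titrate one familiar complex with 1.0, 1.5 and 2.0 equivalents. TFA often needs an excess because trifluoroacetate ties up a second acid molecule. Use the smallest dose that gives a plateau without increasing the extra peak. If conversion is reproducible but differs between ligands, that probably reflects their basicity.

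The haze is probably AgCl, and the extra peak protonated phosphine, formed where neat acid hits the solution. Dilution should reduce both. Take one proton-coupled phosphorus spectrum, where a doublet of roughly 500 Hz that collapses on decoupling would confirm it. If the peak persists, use less acid and accept partial conversion, provided you only need to see the NH. Keep the tubes dark too. If a later ligand loses most of its silver, try one equivalent of 4 M HCl in dioxane at −50 °C or below. Chloride can keep silver on phosphorus, probably as an AgCl₂⁻ zwitterion, so that sample won't be directly comparable with your TFA series.

The biggest saving is cooling the probe only once per session. Prepare six tubes before your booking, all filled to the same height, and check beforehand that a trial sample survives that wait in dry ice. Ask the facility manager about cold sample changes, including the right spinner and dry lift gas. Wipe each tube free of acetone and frost, allow five to ten minutes to equilibrate, and touch up the saved shims. At 15 to 20 minutes per sample, you should finish in two sessions of about two and a half hours. Repeat one sample to check reproducibility.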